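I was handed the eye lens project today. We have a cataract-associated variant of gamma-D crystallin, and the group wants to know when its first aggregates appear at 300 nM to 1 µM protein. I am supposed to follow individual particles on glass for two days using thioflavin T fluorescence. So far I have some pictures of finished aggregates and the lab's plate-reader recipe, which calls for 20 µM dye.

That recipe would put nearly seventy dye molecules beside each protein at 300 nM, for the whole of assembly. If they bind the growing species, I could mistake a dye-induced delay for the crystallin's own behavior. Dilute full-length p53 is inhibited by just 10 µM, although 1 µM shows its particles without significant interference. I will start at 1 µM, but guidance from one protein cannot guarantee anything for mine.

The dye check therefore comes first. I will filter the stock and measure its concentration by absorbance. At the lowest crystallin concentration that aggregates measurably, I will incubate droplets with 0, 0.5, 1, 5 and 10 µM dye, directly in sealed, humidified imaging chambers. Just before the final pictures, I will bring them all to 10 µM. Otherwise, better staining could disguise poorer growth.

I want the lowest dose that is visible live and gives the same counts, areas and intensities as the droplet grown without dye. If it looks dim, I will average about fifty 50 ms frames and bandpass filter before considering more dye.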